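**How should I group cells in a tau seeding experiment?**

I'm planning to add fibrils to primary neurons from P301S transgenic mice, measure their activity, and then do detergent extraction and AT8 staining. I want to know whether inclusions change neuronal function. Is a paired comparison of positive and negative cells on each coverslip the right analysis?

**Best answer:** Add unseeded P301S cultures first. In seeded ones, extraction erases diffuse and punctate AT8 from cells lacking inclusions, so "negative" needn't mean healthy. That staining could be early pathology or secondary phosphorylation.

Results vary by lab, so pilot both culture conditions, extracted and unextracted. Group cells by unextracted AT8 only if it clearly separates seeded neighbours from unseeded neurons. Failing that, just score inclusions with MC1, pFTAA or extraction. Use neighbours as controls if their staining and activity both match the unseeded cultures, and otherwise compare against the unseeded cultures.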